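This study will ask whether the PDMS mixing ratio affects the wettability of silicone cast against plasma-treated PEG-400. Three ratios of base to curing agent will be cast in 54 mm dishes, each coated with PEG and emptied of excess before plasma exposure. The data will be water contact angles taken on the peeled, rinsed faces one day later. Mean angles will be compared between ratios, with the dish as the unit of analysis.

Drain every dish under vacuum for an hour, facing downward at about 35°, and continue until weighing shows at most 3.4 mg/cm² of PEG (30 μm). Briefly drained layers beyond roughly 50 μm form incomplete skins, so angles near 115° would reflect failed preparation and obscure any ratio effect. Draining works, although whether through floor support for the skin or removal of gas or water is unresolved. Then deposit about 200 nm of ethylene plasma polymer between argon treatments. Compare ratios only among dishes prepared this way.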